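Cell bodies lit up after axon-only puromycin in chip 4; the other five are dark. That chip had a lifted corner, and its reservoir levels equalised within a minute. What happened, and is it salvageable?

The lifted corner almost certainly let puromycin leak into the soma compartment. Intact microgrooves hold a level difference for hours, so equalising within a minute means fluid had a much larger route. Exclude chip 4 from the axon-only analysis, because its axonal signal could include protein made in the cell bodies. The other five, with dark somata, are fine to use, and chip 4 can still serve as an informal positive staining control.

I wouldn't try resealing it, as wet PDMS rarely sticks again. For the next batch:

1. Clean the PDMS with tape and 70% ethanol, and let both it and the coated glass dry fully before assembly, since dust and moisture spoil the seal.
2. Press gently around the edges, and avoid knocking the device with pipette tips. If corners keep lifting, plasma bond to clean glass and coat afterwards.
3. Before labelling, set a 50 µl difference between the sides and check that it persists for 15 to 30 minutes. For doubtful chips, add fluorescent dextran to the axon side and see whether it stays there.
4. Keep the soma side fuller throughout the pulse, so that flow opposes puromycin entry.

Plating one or two spare chips makes a failed seal easy to absorb.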